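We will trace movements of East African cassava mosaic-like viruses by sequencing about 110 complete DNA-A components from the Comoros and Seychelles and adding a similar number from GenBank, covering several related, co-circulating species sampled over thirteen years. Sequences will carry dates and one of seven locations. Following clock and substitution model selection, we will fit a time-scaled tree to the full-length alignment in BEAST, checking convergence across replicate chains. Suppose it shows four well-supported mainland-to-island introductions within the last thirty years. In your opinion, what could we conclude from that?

Each DNA-A sequence enters your alignment as one unit, and BEAST assumes that all its sites share one genealogy. Cassava begomoviruses, however, recombine frequently in mixed infections, including between species. East African cassava mosaic virus and its relatives carry substantial exchanged tracts, so different parts of one molecule can have different ancestors and travel histories.

Forcing these onto one tree turns imported blocks into apparent point mutations, distorting branch lengths, rates and dates. A recombinant can also fall outside its true island lineage and look like another introduction, or separate arrivals can be merged. With several co-circulating species, this could readily change a count as small as four. Model selection and convergence will not reveal it, and the wrong tree can be strongly supported.

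Uneven sampling could also hide sources or introductions, although a mainland origin remains plausible given the diversity there.

I would conclude that mainland-to-island movement is likely, but that neither four events nor the thirty-year window is established. Screen for recombination with RDP or GARD, then remove recombinant tracts or analyse non-recombining blocks separately. Confirm temporal signal in each by date randomisation, rerun the geographic analysis, and report the introductions that persist, as a minimum for the lineages sampled.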